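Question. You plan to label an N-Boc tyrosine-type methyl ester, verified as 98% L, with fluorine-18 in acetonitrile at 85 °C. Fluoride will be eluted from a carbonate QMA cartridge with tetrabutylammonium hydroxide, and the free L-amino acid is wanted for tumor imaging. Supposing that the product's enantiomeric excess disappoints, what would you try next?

Model answer. Poor starting material is the obvious suspect, but the precursor has been verified. Attention belongs on the heated step, which is assumed to act at one position. Such treatments can transform other susceptible groups too, just as footprinting reactions aimed at DNA's guanines and adenines also cut the thymine substitute aminoallyl-dU, by an unknown mechanism. Here base probably removes the alpha proton, losing L product as D.

It is tempting to switch to neutral tosylate, but this displaces basic anions from the resin and still leaves only about 20% excess. Conditioning with bicarbonate makes that eluate more basic than a water rinse does. Protection appears to matter much more, so I would try the N-trityl tert-butyl ester, which can exceed 99% even with hydroxide. I would then compare precursor and product by chiral HPLC, after confirming that a racemic standard resolves.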